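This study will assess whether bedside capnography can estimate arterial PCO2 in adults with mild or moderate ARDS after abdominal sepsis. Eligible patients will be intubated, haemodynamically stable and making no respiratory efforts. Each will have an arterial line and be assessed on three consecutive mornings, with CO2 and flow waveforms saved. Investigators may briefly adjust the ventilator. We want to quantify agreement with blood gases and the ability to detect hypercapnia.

The primary estimate will be PCO2 at the end of the first exhalation after a 10-second end-inspiratory hold. In patients able to tolerate this, we will record ordinary end-tidal PCO2, set a 4-second expiration (rate 10, I:E 1:2, oxygen unchanged), draw blood and immediately perform one hold. Settings will then be restored. Traces showing effort or lacking a plateau will be excluded.

No dead-space adjustment will be applied. Although ordinary readings run roughly 10 mm Hg low, the manoeuvre should eliminate that average deficit, probably through equilibration, recruitment and slow-unit emptying. A fixed-dilution model could underpredict the post-hold value by 5 mm Hg or more.

Planning will therefore assume a bias of +1 to +2 mm Hg and an SD near 3. These assumptions rest on sparse evidence and may not transfer to sepsis.

For each reading type, we will report capnograph-minus-arterial bias and limits of agreement (bias ±1.96 SD), including within-patient and between-patient variance. We will also estimate sensitivity and specificity for post-hold readings above 48 mm Hg. Blood gases will continue to guide care.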